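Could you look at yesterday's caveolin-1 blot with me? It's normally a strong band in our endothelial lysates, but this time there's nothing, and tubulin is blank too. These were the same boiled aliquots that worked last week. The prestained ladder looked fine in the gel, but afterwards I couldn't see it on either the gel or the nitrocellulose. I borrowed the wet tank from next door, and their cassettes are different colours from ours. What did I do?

You most likely transferred backwards, with the unfamiliar cassette colours putting the membrane on the wrong side. The ladder left the gel, so current flowed, but the proteins went into the buffer. Your lysates should be fine.

1. Run a fresh gel and make fresh transfer buffer.
2. Ask next door which cassette face is which. From the negative side, stack sponge, paper, gel, nitrocellulose, paper, sponge.
3. Check the cassette's orientation in the tank and the leads at the power supply, then transfer cold at 100 V for an hour.
4. Confirm transfer with Ponceau before blocking.

For insurance, put a membrane on each side of the gel, and the ladder will show you the direction. If yesterday's orientation proves correct, check the transfer time and that the buffer contained 20% methanol.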